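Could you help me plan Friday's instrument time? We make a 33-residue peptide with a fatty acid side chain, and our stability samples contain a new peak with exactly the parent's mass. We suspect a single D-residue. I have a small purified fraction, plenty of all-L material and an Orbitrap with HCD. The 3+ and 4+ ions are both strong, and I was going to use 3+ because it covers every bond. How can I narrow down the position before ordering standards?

Isolate 4+ instead. Epimers have identical fragment masses, so the position must come from intensities, and precursor charge can decide whether those intensities tell you anything. It sounds sensible that the less mobile protons of 3+ would preserve stereochemical differences, yet 3+ can cover every bond and reveal no site. The reason is unknown.

1. Treat 4+ as the best starting choice for a peptide like yours. The evidence rests on one lipidated peptide and one instrument, so if you can obtain a known central epimer, compare both charges with it before using your fraction.

2. Begin at 20% normalised collision energy. The useful range is roughly 15–30%, with differences fading towards 40%. If you tune, maximise the contrast between epimer and reference, which may peak below the energy giving most signal.

3. Acquire about twenty spectra each of fraction and reference under identical conditions. Include an independent reference run.

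4. Match b and y ions within 10 ppm, keeping fragment charges separate. In each spectrum, divide every intensity by the sum of all matched fragments.

5. For each doubly charged y ion, calculate ΔI = mean normalised sample intensity − mean normalised reference intensity, and apply a t-test using the replicates. Expect little help from b ions or triply charged y ions. Reference against reference should give ΔI near zero.

6. Plot ΔI along the sequence and pick the strongest significant increase. Your y(n) comes from cleavage after residue 33 − n, and the D-residue is probably there or one residue earlier. If y(16) rose most, you would suspect 16 or 17 and report about three residues around them, because the offset varies.

7. Order epimers within that window to confirm the assignment.

Keep the fraction pure, since all-L carryover weakens the change and trace detection is unproven. A flat profile would not exclude epimerisation, particularly outside roughly the central third of the chain.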